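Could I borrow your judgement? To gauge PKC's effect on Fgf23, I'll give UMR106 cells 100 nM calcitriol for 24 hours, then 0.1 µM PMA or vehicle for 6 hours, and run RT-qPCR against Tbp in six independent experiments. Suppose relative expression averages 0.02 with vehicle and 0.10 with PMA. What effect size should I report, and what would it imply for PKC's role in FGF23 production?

The ratio is 0.10/0.02, or fivefold, equivalent to about 2.3 PCR cycles. Assuming efficient amplification, Fgf23 appears roughly 5.6 cycles after Tbp with vehicle and 3.3 with PMA. With Tbp at a typical Ct in the mid-twenties, both should be measurable. Tbp would need to fall fivefold to explain the result, which is unlikely and would show in its raw Ct values.

Prolonged PMA exposure depletes PKC, but activation takes minutes, whereas depletion develops over hours and is usually exploited with overnight treatment. Six hours should therefore capture transcripts induced by activation. PMA also binds other C1-domain proteins, although PKC is the likeliest mediator at 100 nM.

I would report a fivefold increase in Fgf23 mRNA relative to Tbp, or 400% above vehicle, in calcitriol-primed UMR106 cells. Calculate the final estimate and its 95% confidence interval from the six paired ΔΔCt values, since the geometric mean may differ slightly from five. This supports PKC activation as a positive regulator of Fgf23 expression under these conditions. Blocking the rise with a PKC inhibitor would strengthen that attribution, and measuring intact and C-terminal FGF23 in the medium would show whether hormone output follows.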